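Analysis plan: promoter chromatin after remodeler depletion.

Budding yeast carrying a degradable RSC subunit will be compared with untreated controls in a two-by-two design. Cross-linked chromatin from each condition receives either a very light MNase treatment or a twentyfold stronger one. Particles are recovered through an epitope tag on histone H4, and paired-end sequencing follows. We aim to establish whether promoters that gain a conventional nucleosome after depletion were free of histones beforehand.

The primary readout in each condition will be light-treatment fragments below 140 bp, expressed per million fragments of that same class and sample. Standard nucleosome-length coverage cannot establish prior vacancy, because mild digestion already breaks fragile particles into smaller pieces. Unselected coverage buries those pieces under stable nucleosomes. A control promoter will count as previously occupied by a fragile particle if it has a short-fragment peak within its mononucleosomal trough that diminishes in the stronger digest, normalized likewise. These relative scores will not be interpreted as absolute occupancy.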